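A cell biologist who sees α-synuclein form spots in cells with faulty lipid production, while a soluble protein stays dispersed, will naturally assume something peculiar to α-synuclein. Yet harmless green fluorescent protein does likewise when given a membrane anchor. These cells mishandle membrane-bound proteins generally.

A biochemist may similarly declare a transporter calcium-regulated because it works in artificial membranes only when calcium is supplied. With negatively charged lipids and little salt, magnesium can do the same job, probably by steadying the membrane. Each investigator needed an ordinary substitute for comparison.

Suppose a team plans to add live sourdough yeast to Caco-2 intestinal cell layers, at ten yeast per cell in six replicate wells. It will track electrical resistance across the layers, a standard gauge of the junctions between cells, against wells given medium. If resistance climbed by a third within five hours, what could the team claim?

Again there is no ordinary substitute. The sourdough strain stands where α-synuclein and calcium stood, ready to be praised for something commonplace. Live yeasts, including harmful ones, lift Caco-2 resistance for roughly six hours, possibly by gathering on top, while junctions may be opening underneath. The team could claim neither tightening nor an unharmed barrier.

A second yeast would help expose the shared rise, but would leave the junctions' condition unknown. For that, the team needs a tracer, keeping resistance for yeast-free treatments. It should add 1 mg/mL Lucifer Yellow dye with the yeast, and measure its arrival below from the start, hourly, for at least seven hours. Reliably less dye than in controls would support tightening, and more would mean leakage.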